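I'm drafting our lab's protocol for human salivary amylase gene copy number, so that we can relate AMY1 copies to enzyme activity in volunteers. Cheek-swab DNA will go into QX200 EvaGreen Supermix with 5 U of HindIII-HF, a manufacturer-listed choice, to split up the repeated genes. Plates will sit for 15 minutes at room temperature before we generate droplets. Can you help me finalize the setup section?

Change the enzyme first. Listed or not, HindIII-HF, like BamHI-HF, leaves human DNA mostly unbroken in that setup, so AMY1 would probably read low. ScaI-HF cuts there. Check that its sites separate the copies and miss both amplicons, then incubate 5.5 U with 140 ng of DNA in 22 µL of 1× supermix for 15 minutes. Stay at room temperature, since warming could mislead you if the mix only hinders enzymes when cool. Run a gel with uncut and own-buffer digest controls. When your sample smears like the digest, write ScaI-HF into the protocol.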